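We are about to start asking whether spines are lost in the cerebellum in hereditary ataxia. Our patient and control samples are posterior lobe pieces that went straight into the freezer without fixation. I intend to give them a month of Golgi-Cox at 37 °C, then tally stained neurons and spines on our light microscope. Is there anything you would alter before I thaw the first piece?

You could mistake unstained spines for lost ones, because at 37 °C they barely appear in this tissue, even in controls. Moving to the bench is not enough, as a month there shows roughly a quarter of the neurons that near-freezing impregnation reveals. Cold gives many more cells and spines, and the modest loss of visible dendritic length is worth accepting for your question. Put patient and control jars alike in a darkened ice-water bath, refresh the solution on days 1, 8, 15, 22 and 28, and keep them there until day 30.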